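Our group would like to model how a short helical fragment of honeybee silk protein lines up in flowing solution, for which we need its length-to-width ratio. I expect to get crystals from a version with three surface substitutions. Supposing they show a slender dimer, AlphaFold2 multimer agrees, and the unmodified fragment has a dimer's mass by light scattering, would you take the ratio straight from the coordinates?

I'd measure it first. Your crystal and mass would describe different sequences, and mass doesn't reveal proportions. The wild-type human TEX12 core dimer is thicker than its mutant crystals and AlphaFold2 multimer suggest, and as little as half as long. Your fragment might differ, but the same behaviour would greatly inflate your ratio.

Run size-exclusion-coupled small-angle X-ray scattering on unmodified material. Extract the maximum dimension and cross-sectional radius, for which about 8–9 Å suggests two helices and 10–14 Å four. Use the coordinates if they reproduce both values and the complete curve. Otherwise, base your ratio on the measured dimensions.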